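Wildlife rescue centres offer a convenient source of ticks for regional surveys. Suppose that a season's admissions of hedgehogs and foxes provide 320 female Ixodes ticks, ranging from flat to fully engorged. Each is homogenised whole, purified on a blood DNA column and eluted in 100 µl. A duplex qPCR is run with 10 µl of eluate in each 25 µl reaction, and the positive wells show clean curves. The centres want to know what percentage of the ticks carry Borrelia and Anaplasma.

Dividing positives by 320 could understate both percentages, because some negatives may be inhibited reactions. Ticks removed from hosts can inhibit qPCR even when flat and column-purified. The usual sign is total loss of a target in certain extracts, with normal Cq values elsewhere. Clean positives therefore prove little, and amplification of Anaplasma does not vouch for Borrelia.

Adopt 2 µl of undiluted eluate per reaction, in duplicate. Laboratories differ in whether they see this effect, so verify the volume locally. Choose 40–50 negative extracts representing both hedgehogs and foxes at all feeding stages. Using master mix spiked with 10,000 copies of each target per reaction, run them at 2, 5 and 10 µl with a spike-only control. Inspect Cq, but above all tally complete failures for each target. The working volume must give none, even if that means going below 2 µl.

Repeat every original negative at that volume, including ticks negative for only one organism, and then calculate prevalence. Add replicates if very light infections are of interest.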